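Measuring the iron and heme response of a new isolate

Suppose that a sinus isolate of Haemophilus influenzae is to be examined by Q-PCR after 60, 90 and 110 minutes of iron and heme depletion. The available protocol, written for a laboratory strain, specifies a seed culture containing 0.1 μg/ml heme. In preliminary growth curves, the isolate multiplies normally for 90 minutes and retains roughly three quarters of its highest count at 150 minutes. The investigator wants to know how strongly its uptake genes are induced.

The small loss at the end of this curve calls all three sampling times into question. Heme reserves probably become inadequate before cells lose the ability to form colonies, and RNA yields can be too variable for Q-PCR when counts are at their highest. Dropping the 110-minute sample is therefore no remedy. The correction belongs in the seed culture, where sensitive strains need about 2 μg/ml heme.

Begin with parallel seeds in brain heart infusion containing 10 μg/ml NAD and several heme concentrations, among them 0.1 and 2 μg/ml. Incubate for two hours at 37°C. Wash once with phosphate-buffered saline containing 0.1% gelatin, and inoculate about 2 × 10⁷ CFU/ml into broth with NAD and 150 μM deferoxamine, omitting heme.

Take viable counts half-hourly to at least 150 minutes. A curve that ends at the final harvest can miss the warning entirely. At each sampling time, including 60 minutes, compare total RNA and target transcript yields among independent cultures. This direct check is essential because the failure has been described only qualitatively, and neither its onset nor the spread in Ct can be inferred from counts.

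Next, verify regulation. Subtract the gyrA Ct from each target Ct to obtain ΔCt, and subtract replete from depleted ΔCt to obtain ΔΔCt. The fold change is 2^(−ΔΔCt). Expect hitA, tbp1 and hxuC to increase at least severalfold and to subside after iron and heme are restored. Expression of ompP2 should remain constant.

Finally, select the lowest seed concentration that combines sustained viability, reproducible RNA and clear regulation. A strain that already achieves this at 0.1 μg/ml needs no supplement, and 2 μg/ml must be retested for each strain or medium. When comparing isolates, use one concentration that all tolerate, since harsher starvation may add secondary stress responses.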